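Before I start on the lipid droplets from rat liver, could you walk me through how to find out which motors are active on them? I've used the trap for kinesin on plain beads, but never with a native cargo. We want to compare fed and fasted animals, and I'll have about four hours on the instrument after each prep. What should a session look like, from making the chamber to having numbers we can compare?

Use direction and stall force on polarity-marked microtubules. Expect mostly plus-end kinesin stalls near 5 to 6 pN, with any dynein pulling more weakly the other way.

Spend 30 minutes attaching microtubules in polylysine-coated tape chambers, blocking with casein and adding droplets with 1 mM MgATP and 10 µM taxol. Droplets float, so look near the ceiling.

For 2.5 hours, test similarly sized droplets for one minute each, alternating blinded fed and fasted samples to reach about 20 apiece. Calibrate each droplet from its diameter and power spectrum, since stiffness varies with size. Repeated one-way stalls may reflect only the motors facing the microtubule. To check, lift several droplets clear, switch the trap off briefly so they tumble, and retest. If any reverse, give each droplet several placements. Use the last hour for motor-blocking antibodies versus control IgG, and freeze leftovers for blots.

Compare moving fraction, direction and stall force from first placements across roughly five pairs, treating each rat as one replicate.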